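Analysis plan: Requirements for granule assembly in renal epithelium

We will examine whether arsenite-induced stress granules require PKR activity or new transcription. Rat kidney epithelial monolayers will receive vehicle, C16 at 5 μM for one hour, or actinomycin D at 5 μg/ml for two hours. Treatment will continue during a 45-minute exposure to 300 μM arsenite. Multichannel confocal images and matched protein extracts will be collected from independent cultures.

Granule loss alone will not be accepted as evidence for either requirement. Both drugs redistribute nuclear HuR and TIA-1 to the cytoplasm, and C16 can almost abolish assembly without weakening eIF2α phosphorylation, an outcome that arsenite's reliance on HRI would not predict.

Two primary measures will therefore be calculated per cell, including in unstressed drug and vehicle controls. The HuR ratio is mean nuclear intensity divided by mean cytoplasmic intensity. Granule signal is total granule area × (mean granule intensity − surrounding cytoplasmic intensity), measured on endogenous YB-1 to avoid shifting backgrounds. We will plot one against the other across additional doses and pretreatment durations.

Wherever the ratio falls below vehicle, suppression will be reported as accompanied by relocation, without attribution to the nominal target. Sustained phospho-eIF2α will indicate a downstream or parallel block. A PKR requirement will be claimed only if genetic depletion, or inhibition without HuR movement, reproduces the loss.

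Because its link to suppression is correlative, HuR will be treated as an indicator only.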